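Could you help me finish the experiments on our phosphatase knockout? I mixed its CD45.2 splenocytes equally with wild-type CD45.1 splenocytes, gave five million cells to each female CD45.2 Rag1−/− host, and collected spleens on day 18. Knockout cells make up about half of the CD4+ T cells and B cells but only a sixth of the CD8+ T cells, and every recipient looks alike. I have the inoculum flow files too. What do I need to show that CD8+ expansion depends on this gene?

Two wild-type donors need not finish level in these hosts. CD45.1 CD8+ T cells can end up two to ten times ahead of their CD45.2 counterparts, with no accompanying shift in CD4+ or B cells. Your skew fits within that range, and agreement among recipients cannot settle the matter because the background bias repeats too. For now, describe it as confounded with congenic background, and proceed as follows.

1. Repeat the transfer with a second group receiving wild-type CD45.2 cells, ideally from your knockout's littermates, mixed with the same CD45.1 preparation. Use female hosts from one colony, five million cells and a day 18 harvest for both groups. This step matters most and belongs in every repeat.
2. Stain each inoculum and each spleen to obtain separate CD45.2/CD45.1 ratios for CD8+, CD4+ and B cells. Equal splenocyte numbers do not guarantee equal CD8+ numbers.
3. Compute L = log2(harvest ratio/inoculum ratio) for each lineage in each host. Background alone can put CD8+ values between about −1 and −3.3.
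4. Subtract the littermate group's mean L from the knockout group's mean L, and report a confidence interval with experiment as a block. This estimates the gene effect, provided that gene and marker effects multiply.
5. Choose group sizes from the scatter in your controls. The bias rests on one laboratory's observations, has no established cause and varies too much for a borrowed correction.
6. Verify any deficit with CD45.1 knockout cells against CD45.2 wild-type cells, where it should follow genotype. Alternatively, put both genotypes, bearing the same marker, into separate hosts, although this can miss defects requiring competition. Do not assume that CD45.1 hosts would solve the problem.
7. Before using the word "expansion," obtain absolute counts and assay division and death, since ratios can move without net growth.

If CD4+ and B cells match the controls, report no detectable effect on them in this assay.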